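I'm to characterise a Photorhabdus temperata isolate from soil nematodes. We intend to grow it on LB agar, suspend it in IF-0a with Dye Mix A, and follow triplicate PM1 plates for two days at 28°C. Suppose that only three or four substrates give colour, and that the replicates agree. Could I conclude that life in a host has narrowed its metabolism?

That conclusion would rest on about ninety negatives, all obtained in the same commercial liquid. They aren't independent pieces of evidence. If a shared ingredient dampens activity, only the strongest responses survive, and a versatile organism looks like a specialist. Replicates simply repeat the distortion.

I have a particular reason to wonder about this liquid. IF-0a is reported to inhibit growth and respiration in P. luminescens and P. asymbiotica, and the strains tested couldn't use inorganic nitrogen. The evidence is thin and the cause unknown, so for P. temperata this is a suspicion. Still, the error would run toward exactly the evolutionary story that I'm tempted to tell.

I couldn't draw that conclusion without testing the fluid. I'll put equal cell densities into IF-0a and into ammonium-free M9 salts at pH 6.8, giving both 1× dye, 20 mM mannose and 0.05% Casamino Acids. Varying only the supplements could make inhibition look like a nutritional need. If IF-0a gives less colour, I'll do the profiling in M9, with Casamino Acids as the sole supplement on carbon plates and mannose as the sole supplement on nitrogen plates. Even if the fluids match, I'll supply organic nitrogen before scoring any carbon source as unused.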